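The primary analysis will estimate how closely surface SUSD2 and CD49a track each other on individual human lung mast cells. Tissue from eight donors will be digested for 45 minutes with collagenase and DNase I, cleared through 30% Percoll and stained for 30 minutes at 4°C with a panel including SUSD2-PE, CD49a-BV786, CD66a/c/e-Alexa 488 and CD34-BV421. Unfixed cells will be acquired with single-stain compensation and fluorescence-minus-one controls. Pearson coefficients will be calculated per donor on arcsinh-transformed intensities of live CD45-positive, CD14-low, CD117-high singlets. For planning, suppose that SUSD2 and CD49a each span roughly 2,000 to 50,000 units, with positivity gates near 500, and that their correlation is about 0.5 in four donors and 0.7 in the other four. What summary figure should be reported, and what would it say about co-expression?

I first want to know whether anything besides co-expression could make these channels rise together. Autofluorescence is a candidate, since mast cells are granular and lung digests contain very fluorescent macrophages. The gating should remove most macrophages, though, and fluorescence-minus-one gates near 500 put nearly all background below that level. That is at most a quarter of the dimmest signal and 1% of the brightest. To generate correlations of 0.5 to 0.7, shared background would need to vary by thousands of units, so I can dismiss it. PE and BV786 also overlap little, making residual spillover an unlikely source after compensation.

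Cell size could contribute, because larger cells carry more of many surface proteins. But each marker spans 25-fold, while I would roughly estimate a two- to threefold range in surface area among mast cell singlets. On a logarithmic scale, that would supply a correlation of roughly 0.1 or less, well short of the values proposed.

For the summary, I would treat donors as the units, since pooling cells would mix differences between donors into the correlation within them. The Fisher transforms of 0.5 and 0.7 are 0.549 and 0.867. Their equally weighted mean is 0.708, which transforms back to 0.61.

I would report a mean within-donor correlation of about 0.61, with the donor range of 0.5 to 0.7 and an approximate 95% confidence interval of 0.51 to 0.69. Essentially all the gated mast cells are positive for both markers, and those with more SUSD2 tend to carry more CD49a. That is moderately strong, consistent co-expression, with about 25 to 49% of the variance in transformed intensity shared, depending on the donor.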